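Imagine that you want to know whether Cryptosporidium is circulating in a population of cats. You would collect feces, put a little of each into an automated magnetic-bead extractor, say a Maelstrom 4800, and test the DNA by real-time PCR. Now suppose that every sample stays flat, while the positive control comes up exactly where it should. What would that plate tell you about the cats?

It would tell you less than you think. Your control shows that the reagents work, but it contains no fecal extract. Cat feces processed this way can bring along inhibitors that cost about six cycles, enough to make real positives disappear.

So put the same amount of target DNA into water reactions and into reactions holding 2 µL of extract, for about ten negatives. An extract more than one cycle behind the water average is inhibited. More than three behind is strongly inhibited.

If you see that, try washing the feces. In the fume hood, shake 100 mg hard with 1 mL of two-to-one chloroform:methanol for thirty seconds and vortex for ten. Spin five minutes at 2,000 rpm, remove both liquid phases, dry ten minutes at 40°C, and extract the solids.

You may fear pouring your DNA away. In this system the wash keeps existing positives and typically wins back three or four cycles. Confirm it with washed and unwashed aliquots of the same stools, including known positives without spike. Nearly half of badly inhibited samples stay strongly inhibited, so go on checking negatives. If the delay drops and your positives all come up no later, switch to washing.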